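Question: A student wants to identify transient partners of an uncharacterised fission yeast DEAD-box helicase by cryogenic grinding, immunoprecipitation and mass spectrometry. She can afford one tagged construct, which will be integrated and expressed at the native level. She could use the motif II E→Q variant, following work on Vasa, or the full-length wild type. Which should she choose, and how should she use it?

Model answer: Overexpression artefacts are a common worry, but either bait will be at its native level. The real gamble is staking a whole search on a property demonstrated in a different protein. Relatives share catalytic machinery while differing in their binding surfaces, so the same lesion can stabilise one complex and weaken another.

Here the assumed property is trapping. E→Q provides it in Vasa, but reduces Argonaute recovery by DDX43, even though that mutant still clamps RNA with ATP. The yeast enzyme could go either way. With no wild type for comparison, the student would have no means of recognising a depleted list, and might report that the helicase has few partners.

She should choose wild type and attempt the arrest after complexes have formed. She should thaw the powder into buffer containing 1 mM EDTA, with no magnesium or ATP, bind for an hour at 4°C, and wash three times with EDTA present. Hydrolysis needs magnesium, so this may prevent release, although the evidence is limited to two helicases in insect cells and chelation is unsuitable for metal-dependent complexes such as ribosomes.

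A silver-stained pilot should compare EDTA, 5 mM magnesium acetate, and magnesium plus ATP or AMP-PNP. Some partners bind only with nucleotide and others are expelled by it, so she should analyse both nucleotide-free and nucleotide-containing samples.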